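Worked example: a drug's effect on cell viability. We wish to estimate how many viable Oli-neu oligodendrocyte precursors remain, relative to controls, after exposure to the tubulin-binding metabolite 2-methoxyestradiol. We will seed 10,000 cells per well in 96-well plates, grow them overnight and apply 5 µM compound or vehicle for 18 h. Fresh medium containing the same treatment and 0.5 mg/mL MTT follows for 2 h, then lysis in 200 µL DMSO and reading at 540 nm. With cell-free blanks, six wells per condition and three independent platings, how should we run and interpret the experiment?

MTT measures the total reducing activity in a well, so it tracks cell number only if treated and control cells reduce similar amounts each. A tubulin-binding drug is likely to break that assumption. At 5 µM, 2-methoxyestradiol can arrest cells in mitosis or let them slip out without dividing, leaving larger cells with more mitochondria and DNA. It can also disturb mitochondrial metabolism, which could pull the signal the other way.

The size effect could be substantial. Assuming a doubling time of roughly a day, controls will increase about 1.7-fold in 18 h. A fully arrested culture with no deaths would then hold about 60% as many cells, yet could read 90% of control if each reduced half as much dye again. Blanks and repeat platings would not reveal this.

The medium changes add a second bias, because rounded mitotic cells detach easily while still alive. Aspiration could therefore remove a sizeable share of the treated population.

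I would make direct counts the main measurement. In parallel wells, add Hoechst and propidium iodide without removing the medium, and count dye-excluding cells at dosing and at the endpoint, scoring multinucleated cells once. Record cell size and dead cells to help separate arrest from killing. For MTT, add concentrated reagent to the existing medium, spin the plate before aspirating, and confirm that controls are in the linear range. Report the blank-corrected ratio as relative MTT reduction. It will probably overstate the number of viable cells remaining, so use the counts for that estimate.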